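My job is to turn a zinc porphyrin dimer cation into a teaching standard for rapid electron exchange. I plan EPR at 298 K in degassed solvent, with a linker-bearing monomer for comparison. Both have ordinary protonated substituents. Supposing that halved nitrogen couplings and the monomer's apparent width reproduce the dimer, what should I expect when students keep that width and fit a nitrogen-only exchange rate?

I notice that the students would be handed one number as settled and allowed to vary just one other. Any fault in the first has nowhere to go except the second. I remember this from molecular energy models, where assigning free atoms the average training energy warps the interactions. Routine tests pass, yet barriers can turn into dips, probably because the binding well is missing.

My settled number includes unresolved protons, whose contribution hopping shrinks by as much as √2. At the true rate, the students' lines should therefore be too broad. I expect bad fits or probably exaggerated rates, and I could mislabel the standard as fully averaged.

I cannot take the halving match as evidence of the fast limit or of unimportant protons, because that narrowing probably cancels broadening from finite hopping. I will first obtain proton couplings from ENDOR at about 80 K, checking that monomer and dimer spectra agree. The largest isotropic couplings go into the exchange model. Then I will refit the monomer's residual width, to avoid counting protons twice, and give students that width for fitting the rate.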